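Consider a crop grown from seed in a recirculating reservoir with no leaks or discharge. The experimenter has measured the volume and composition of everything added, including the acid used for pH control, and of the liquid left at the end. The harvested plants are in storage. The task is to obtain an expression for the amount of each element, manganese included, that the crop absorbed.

Let I be an element's total input, C its final dissolved concentration and V the final volume. Whatever was added ends up in solution, in plants (U) or somewhere else (X), so

I = CV + U + X.

Depletion is therefore

D = I − CV = U + X.

Equating D with uptake requires X to be negligible. For most elements, budgets do close within about 10%. For manganese, X/D runs from zero to more than one half, and can be large even with chelated feed at pH 5.8 while other elements balance. Precipitation and microbial oxidation are plausible but unproven explanations.

Since X cannot be negative, solution data establish only that U ≤ D. Since X/D varies between systems, no constant factor converts D into U.

We thus need an independent measurement:

U = Σ(mᵢ × cᵢ).

Here mᵢ is dry mass and cᵢ is measured concentration, determined separately for young leaves, mature leaves, roots and any other organs. Roots already belong to U, so X cannot be assigned to them. Report U as uptake and D − U as manganese unaccounted for.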